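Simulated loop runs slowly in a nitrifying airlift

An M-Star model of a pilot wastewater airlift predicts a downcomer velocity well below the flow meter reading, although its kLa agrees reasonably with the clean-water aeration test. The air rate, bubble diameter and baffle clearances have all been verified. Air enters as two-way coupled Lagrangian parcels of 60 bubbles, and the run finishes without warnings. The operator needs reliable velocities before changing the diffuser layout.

Likely cause: The parcels are passing too little force to the water. The transmitted fraction is N^(n−1), for N bubbles per parcel and third-law coupling exponent n. M-Star has used n = 0.5 by default, and this square-root rule roughly halves circulation at 50 or 60 bubbles. Gas stays in longer, so kLa conceals the error.

Fix: Confirm the setting and change it to n = 1 before adjusting drag or the grid. In a pilot unit, this should recover the velocity obtained with individual bubbles. Keep parcels as small as you can afford.

Verification: Compare averaged velocity, holdup and kLa individually with an N = 1 case, then check against measured circulation and holdup.

At full plant size: Full coupling may destabilize the surface or produce local gas fractions above one. If so, try 0.9, remembering that parcels of 150 then transmit only about 60% of the force. Run several parcel sizes and fit mean velocity to U = U₁N^β, where U₁ estimates individual tracking. This extrapolation can be poorly constrained, so validate N and n together against plant measurements.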